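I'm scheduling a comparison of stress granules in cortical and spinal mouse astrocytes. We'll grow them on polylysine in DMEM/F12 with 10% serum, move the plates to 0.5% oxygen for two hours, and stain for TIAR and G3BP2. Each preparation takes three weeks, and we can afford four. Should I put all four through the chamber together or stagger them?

Your schedule assumes that the medium which grows the cells is also a neutral place to stress them. Yet a routine nutrient can mute the response under study, and replication won't expose that, because every replicate receives it.

DMEM/F12 supplies about 0.5 mM sodium pyruvate. In glioblastoma cells, pyruvate can stop hypoxia from inducing granules, whereas without it one or two hours can produce them in most cells. The evidence is narrow and the mechanism unsettled, so for astrocytes this is only a suspicion. If it holds, both populations could score near zero, and you'd spend four preparations concluding that they don't differ.

Stagger them, and use spare coverslips from the first for a pilot. Compare growth medium, pyruvate-free high-glucose DMEM with glutamine, and that DMEM plus 1 mM pyruvate, keeping 10% serum throughout. Rinse and switch an hour ahead, remove half the medium just before gassing, and fix immediately after one or two hours, with matching normoxic wells. If pyruvate interferes, granules should appear without it and fall away when it's restored. In that case, book the remaining preparations with an extra hour for the switch to pyruvate-free medium.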